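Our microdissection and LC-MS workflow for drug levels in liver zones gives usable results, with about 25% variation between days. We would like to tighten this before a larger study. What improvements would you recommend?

Start by finding which step contributes most of the variation. My bet is tissue collection and extraction, and a three-day experiment will tell you. Each day, inject a frozen aliquot of one pooled extract, extract three replicates that were all cut in one session, and cut and extract three fresh replicates from the same block. The stage where the variation jumps is the one to fix.

If only the fresh cuts vary, look at tissue amount and zone selection. Fix the section thickness and cryostat temperature, let the block equilibrate for 20 to 30 minutes, and discard the first sections after any pause. Pool 20 or more regions across at least three sections, normalize to recorded area, and inspect each cap for missed pieces. Define zones by a set distance from the central vein or portal tract. Cut unfixed, unstained sections with consistent drying and stage times, using an adjacent section stained for glutamine synthetase as your pericentral map.

If the precut replicates vary too, suspect extraction or evaporation. Put a stable isotope labeled internal standard in one batch of extraction solvent, use at least 20 to 50 µL if sensitivity allows, and standardize the time, temperature and low-bind tubes. Re-extract a few residues, and lengthen the extraction if they yield more than about 10% extra.

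If even the pooled extract varies, work on calibration. Use single-use aliquots of one set of matrix-matched standards, bracket the run with them, and collect more tissue if samples are within about five times the quantification limit.

For the study itself, process all zones from an animal together, balance treatment groups across days, and include sections from one dosed reference liver in every batch. Around 15% between days is a reasonable target. If you can't reach it, include day in the statistical model and use within-animal zone ratios where they answer your question, since shared daily errors largely cancel.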